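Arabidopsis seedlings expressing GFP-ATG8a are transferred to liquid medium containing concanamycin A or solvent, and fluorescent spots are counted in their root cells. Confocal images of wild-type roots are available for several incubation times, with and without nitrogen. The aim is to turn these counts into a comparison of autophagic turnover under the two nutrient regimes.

With only wild-type roots, two sources of spots are inseparable. Write the mean count after exposure t as

drug mean = solvent mean + A(t) + N(t),

where A is autophagic material spared from degradation and N is the drug's effect on aggregates and other labeled structures. The difference between the means is therefore Δ = A + N. Maximizing it may simply enlarge N.

In a matched autophagy-null plant with the same reporter, such as an atg5 knockout, A vanishes. Its Δ estimates N, with preexisting aggregates cancelling out. This reasoning fails if substantial autophagy remains.

Two bounds follow from running both genotypes through the time course in both media. Exposure must be long enough to impair the vacuole and make wild-type Δ reproducibly positive. It must end before mutant Δ departs from zero, counts saturate or roots deteriorate.

Choose one time satisfying both bounds in both media, and confirm there that the mutant's confidence interval excludes a consequential N. If none qualifies, change the dose or inhibitor. Inhibition may still be incomplete, so the resulting flux is relative.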